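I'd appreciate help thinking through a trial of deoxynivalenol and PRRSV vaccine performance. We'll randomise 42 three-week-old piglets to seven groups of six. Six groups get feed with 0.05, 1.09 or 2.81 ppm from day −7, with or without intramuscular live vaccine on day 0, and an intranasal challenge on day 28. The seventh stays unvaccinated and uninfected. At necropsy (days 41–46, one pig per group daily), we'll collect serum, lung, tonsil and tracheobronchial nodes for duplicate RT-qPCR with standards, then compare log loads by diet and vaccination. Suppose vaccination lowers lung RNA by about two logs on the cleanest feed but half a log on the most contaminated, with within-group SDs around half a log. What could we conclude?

Your key comparison is the 1.5-log difference between vaccine effects. With six pigs per group and SDs of 0.5, its standard error is about 0.4, giving a rough 95% interval of 0.7–2.3 logs.

Loads could fall over six necropsy days, but taking one pig per group daily balances any shared decline. Different clearance rates would be part of the treatment effect, averaged over the same window, so timing is an unlikely explanation.

What needn't cancel is the unvaccinated baseline. If deoxynivalenol itself lowers lung virus, for example by impairing the macrophages in which PRRSV grows, the gap could shrink without vaccinated pigs doing any worse. Explaining everything would take a 1.5-log fall in unvaccinated pigs, which your diet-matched controls will show directly. Check also that loads sit above the quantification limit.

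You could conclude that the most contaminated feed reduced the vaccine's effect on lung viral RNA, from about a hundredfold to threefold, 13–18 days after challenge. If unvaccinated loads are similar across diets and vaccinated loads rise, that supports impaired virological protection. It wouldn't show that protection was abolished, or distinguish direct immune suppression from reduced feed intake or poorer replication of the live vaccine.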